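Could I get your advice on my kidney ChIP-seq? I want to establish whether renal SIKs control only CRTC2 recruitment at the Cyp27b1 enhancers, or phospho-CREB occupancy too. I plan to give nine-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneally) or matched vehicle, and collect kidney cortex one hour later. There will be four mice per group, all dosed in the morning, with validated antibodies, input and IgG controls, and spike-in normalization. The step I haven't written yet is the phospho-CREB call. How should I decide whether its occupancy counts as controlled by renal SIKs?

The call depends on what can move a phospho-CREB peak. SIK inhibition releases CRTC2 without needing to raise cAMP or phosphorylate CREB at Ser133. However, CRTC2 can stabilize CREB on DNA, so increased occupancy is plausible. A taller peak could equally mean more phosphorylation of CREB that was already bound, and that antibody alone cannot separate the two.

Technical variation and timing worry me less. Spike-in normalization, matched vehicle and morning dosing address recovery, injection stress and daily rhythms, while one hour suits a direct recruitment event. Cortex dilutes the proximal tubule signal, but similarly in both groups.

The harder issue is the word renal. YKL-05-099 reaches the whole mouse and inhibits other kinases too. If it disturbs mineral balance or blood pressure, PTH or catecholamines could rise within minutes. PTH in particular activates tubular PKA, which both phosphorylates CREB and inhibits SIKs. You would then see CRTC2 and phospho-CREB rise together at precisely these enhancers, even if renal SIKs controlled only CRTC2. This is a risk rather than a prediction, but none of your controls excludes it.

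A flat result needs care as well. Basal PTH may already keep these sites substantially occupied, and four mice per group could miss a modest increase. Call it no large change only if CRTC2 rises and the confidence interval excludes your preset threshold, say 1.5-fold.

I would score the predefined enhancers with each mouse as a replicate, and call a significant increase above that threshold drug-responsive phospho-CREB signal. Take two precautions before going further: measure PTH in blood collected at harvest, and compare the enhancers with other CREB peaks in the same libraries. Raised PTH or a general increase regardless of CRTC2 recruitment leaves the cause unresolved. A selective increase without raised PTH supports renal SIK control, although an earlier hormone pulse could be missed. I am confident this design can justify “consistent with renal SIK control”, and I would make that your strongest claim.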